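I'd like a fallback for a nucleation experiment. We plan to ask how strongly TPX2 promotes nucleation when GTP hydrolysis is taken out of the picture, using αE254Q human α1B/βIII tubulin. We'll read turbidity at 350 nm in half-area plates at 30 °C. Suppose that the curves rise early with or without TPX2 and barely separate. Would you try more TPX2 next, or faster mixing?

Both options leave you with an assembly in which every partner bears the same edit. Cooperative structures probably amplify such edits, contact after contact, so a mutation meant to remove one activity can also change how readily the structure forms.

For αE254Q, the change happens to be upward. It nucleates nearly three times faster than wild type and adds subunits about 1.6 times faster. With that baseline, TPX2 may have little room to show an effect, and you might decide that it works only by countering hydrolysis. Yet tubulin can be hydrolysis-deficient and still nucleate at about the normal rate.

I would next make Q the minor ingredient, at one part to four parts αE254N. Set the exact proportion by seeded growth without TPX2, scanning 5–30% Q at 10 µM total and 1 mM GTP for straight microtubules with wild-type speed. Don't tune on nucleation, because you need it as an independent check. For that, find the time to 10% of maximum turbidity at several tubulin concentrations and plot its inverse against concentration. Once the slope resembles that of wild type, repeat the TPX2 series on the mixture.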